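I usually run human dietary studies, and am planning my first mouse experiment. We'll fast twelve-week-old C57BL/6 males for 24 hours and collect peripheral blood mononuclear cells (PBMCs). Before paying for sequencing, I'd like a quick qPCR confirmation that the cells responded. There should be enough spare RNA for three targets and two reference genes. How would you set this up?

The delicate part is choosing a pass criterion when your experience comes from a different organism. Shared physiology doesn't guarantee shared marker genes, and a familiar marker that behaves differently will fail good samples.

From human work, you would naturally reach for the PPARα targets Cpt1a, Slc25a20 and Plin2, and might cancel the sequencing on their account. In mouse PBMCs after a day's fast, the first two can show no clear increase, and Plin2 can decrease. You couldn't deduce that from the pathway, and its cause remains unknown.

Spend your three assays on Srebf1, Insig1 and Scd1. They belong to the SREBP-1 lipid synthesis pathway, which is repressed as insulin drops, and all should go down. Experience elsewhere is mixed, so try them on a few animals first, making sure that fed expression leaves room to measure a fall.

Collect the fed sample two hours after lights-on, because a partly fasted baseline could hide the decrease. About a week later, sample the same mice at the same hour, at the end of their fast. Look for reduced glucose and insulin, about 13% weight loss and β-hydroxybutyrate around 1 mM. With those signs, and fasted-to-fed ratios below one for the three genes across the group, go ahead and sequence.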